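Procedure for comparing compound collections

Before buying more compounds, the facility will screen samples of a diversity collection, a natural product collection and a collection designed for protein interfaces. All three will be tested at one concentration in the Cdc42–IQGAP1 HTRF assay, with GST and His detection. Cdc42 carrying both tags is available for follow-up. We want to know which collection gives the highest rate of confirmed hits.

1. Do not define confirmation as inactivity against dual-tagged Cdc42. Some disruptors of the native complex lower that signal without IQGAP1. Excluding them undercounts any collection that contains them and could change the ranking.

2. Titrate every repeatable hit against His-GST and dual-tagged Cdc42, each at 100 nM, with the same antibodies and buffer. This comparison matters most, because it separates effects that need Cdc42 from effects on detection.

3. Reject hits that lower His-GST near their active doses. Retain those that spare it, including those flat in both controls, since real disruptors occur in that group too.

4. Send hits that lower only dual-tagged Cdc42 for a binding test. Nobody yet knows how well this pattern predicts binding among raw hits, so it does not count as confirmation. We suggest microscale thermophoresis with GST-free Cdc42 and an unrelated protein bearing the same tag and label. Mix 100 nM labelled protein 1:1 with compound for final compound concentrations of 244 nM to 500 µM, staying within solubility.

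5. Advance hits that give a dose response with Cdc42 only, and deprioritise those affecting both proteins alike, as they lack selectivity. Pass flat curves limited by solubility to step 6, because binding can take roughly ten times the concentration active in HTRF.

6. Confirm the remaining hits by native co-immunoprecipitation, adding 50 µM compound to lysate and retesting at 0.2 to 50 µM. Normalise to bait so that poor recovery is not mistaken for disruption.

7. If cellular activity matters to the purchase, score it separately, since the controls do not guarantee it. Measure active Cdc42 in serum-starved cells after 2 h with 50 µM compound and then 10 min with 100 ng/mL EGF.

8. Divide the number confirmed in step 6 by the number screened from each collection, so that all face one standard. Base the purchase on those rates.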